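Faced with faint neurons, a brain imager would naturally assume that more calcium indicator can only help. In the mouse dentate gyrus, however, heavy expression of a slow indicator raises the cells' excitability and can bring on seizures.

Faced with few connections between rat hippocampal neurons, a physiologist might simply record more pairs. Yet the pipettes themselves possibly suppress transmission by leaking ATP and GTP. In each case, pressing harder with the same tool leaves its influence in place.

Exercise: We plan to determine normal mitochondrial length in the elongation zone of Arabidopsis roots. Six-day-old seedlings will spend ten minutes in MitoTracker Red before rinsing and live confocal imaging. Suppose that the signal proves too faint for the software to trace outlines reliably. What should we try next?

Solution: The tempting fix increases exposure to a probe that every specimen receives, and a probe that disturbs living targets may disturb them more at higher doses. Extra dye corresponds to extra indicator, and brighter pictures could lend authority to exaggerated lengths.

MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than protein markers do. The cause is unproven and no safe dose is established. Switch to unstained seedlings with a bright, stably expressed matrix reporter, and confirm with an outer membrane marker. If dye is needed elsewhere, compare stained and mock-stained reporter seedlings in the reporter channel. Should staining add length, reduce concentration and time, then retest.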